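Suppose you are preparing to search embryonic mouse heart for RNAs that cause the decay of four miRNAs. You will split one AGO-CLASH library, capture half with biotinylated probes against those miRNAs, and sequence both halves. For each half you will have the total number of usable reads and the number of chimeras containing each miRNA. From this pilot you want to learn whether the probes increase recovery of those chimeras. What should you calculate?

A chimera forms when a miRNA is ligated to an RNA fragment held in the same Argonaute complex. Sequencing then samples the library. If a fraction p of its molecules are chimeras of your miRNA, N reads will contain about C = Np of them, so C/N estimates p.

Successful capture retains those molecules preferentially and raises p. Both halves started with the same composition, which gives:

Fold enrichment = (captured C / captured N) ÷ (uncaptured C / uncaptured N).

Nothing in this derivation connects a site's count to degradation. That further inference is where trouble arises: among conserved, well-paired sites from mouse embryos, abundance poorly identifies the triggers active in fibroblasts. Experience varies between labs, so check the ranks of known triggers when you reach that stage.

The pilot, however, asks about recovery, which C/N measures directly. Process both halves identically, and sequence deeply enough that the uncaptured count is more than a handful. Calculate the ratio for each miRNA, and adopt the probes that bring it well above one.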